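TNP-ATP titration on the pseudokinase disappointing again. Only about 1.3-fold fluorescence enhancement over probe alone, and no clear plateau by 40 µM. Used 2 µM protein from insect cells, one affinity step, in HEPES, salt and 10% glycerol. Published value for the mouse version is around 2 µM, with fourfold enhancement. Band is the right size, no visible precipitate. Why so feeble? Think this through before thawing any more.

My best bet is that little of the protein can bind, because one affinity step leaves soluble aggregates and possibly bound nucleotide. Next is the assay, since at 40 µM, free probe and inner filtering obscure saturation. Or this ortholog simply binds weakly.

Before thawing, I'll subtract matched probe blanks, correct for absorbance and replot the points below 10 µM, then compare the mouse construct and buffer, especially magnesium.

Then one aliquot goes over gel filtration, checking A260/A280 for nucleotide. I'll titrate the monomer into 1 µM probe, with either magnesium or EDTA, since some pseudokinases bind only without metal, and compete with 1 mM ATP. Only displaceable signal counts. If there is none, I'll switch to thermal shift with unlabeled ATP.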